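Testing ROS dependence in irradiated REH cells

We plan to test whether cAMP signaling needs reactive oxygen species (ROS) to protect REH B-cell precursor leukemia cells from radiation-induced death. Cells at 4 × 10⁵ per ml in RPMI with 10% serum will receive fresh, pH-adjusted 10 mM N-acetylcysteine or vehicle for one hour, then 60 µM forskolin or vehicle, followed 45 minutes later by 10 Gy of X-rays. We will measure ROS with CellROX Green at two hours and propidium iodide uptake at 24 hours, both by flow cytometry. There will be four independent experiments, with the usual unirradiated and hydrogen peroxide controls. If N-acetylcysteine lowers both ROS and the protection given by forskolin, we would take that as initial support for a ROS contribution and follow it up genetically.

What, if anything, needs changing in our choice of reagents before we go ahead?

N-acetylcysteine will be present during irradiation, so it could reduce the initial damage and save cells by itself. Forskolin would then have less death to prevent, and its protection could look smaller without depending on ROS. Your design already exposes this, because it includes irradiated cells given N-acetylcysteine alone. If those still die in substantial numbers and forskolin no longer rescues them, lack of room for protection is an unlikely explanation.

CellROX Green becomes bright when it is oxidized and binds DNA, so a shift in DNA content could pass for a change in ROS. Both radiation and cAMP alter the cell cycle, but two hours allows little redistribution, and unirradiated cells will show any effect of forskolin alone. The radicals made directly by the X-rays will be long gone by then, so staining at that point reports continuing oxidant production, which suits your question. The peroxide control will show whether the probe responds.

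Propidium iodide enters only once the membrane fails, so early apoptotic cells will count as alive and delayed death could look like protection. That limits the claim to death by 24 hours, which is enough for a first test. Toxicity from N-acetylcysteine could also cancel an apparent rescue, but fresh, neutralized stock removes the usual problems of acidity and oxidation during storage, and the unirradiated arms should reveal any remaining toxicity, including that of the two drugs together.

Neither drug is perfectly specific. Forskolin at 60 µM can affect targets besides adenylyl cyclase, and 10 mM N-acetylcysteine can alter protein thiols independently of removing oxidants. Those would be serious objections if this experiment had to establish the mechanism. You are asking only for initial support, and the genetic follow-up is the right place to settle specificity.

I am fairly confident that these reagents can support the conclusion you intend to draw. Nothing needs changing, so go ahead as planned.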